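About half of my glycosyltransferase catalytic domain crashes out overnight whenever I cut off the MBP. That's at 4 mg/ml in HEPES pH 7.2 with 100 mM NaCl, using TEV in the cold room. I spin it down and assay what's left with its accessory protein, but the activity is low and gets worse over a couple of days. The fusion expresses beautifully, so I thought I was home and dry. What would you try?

Try adding the accessory protein before the TEV, at a 1.2 to 1.5-fold molar excess. Your domain may have a sticky surface that its partner normally covers, with MBP keeping it soluble until you cut. Also drop to about 1 mg/ml and use 300 mM NaCl with 10% glycerol, at least one pH unit from the domain's pI.

Tonight, set up 50 µl digests in the old and new buffers, with and without partner, alongside uncut controls. Spin them tomorrow and compare supernatants by gel and activity. If the enzyme uses them, try 1 mM each of manganese chloride and UDP too. Scale up the winner, gel filter, and flash-freeze aliquots that day.

The other main possibility is that the domain was never properly folded, since MBP can carry misfolded protein in solution. Run the uncut fusion on gel filtration. If it gives a well-behaved peak and is active with the partner, you can simply leave MBP on for assays. If it sits in the void, or activity stays low, co-express it with the accessory protein at 16 to 18 °C, purify the pair together and check the domain boundaries against a predicted structure. This is worth trying even if the two bind after mixing, since a trimmed domain may need its partner's protection from the moment it is made.

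For a Golgi or ER enzyme that needs disulfides or glycans, I would fall back on secreting the pair from insect or HEK293 cells.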